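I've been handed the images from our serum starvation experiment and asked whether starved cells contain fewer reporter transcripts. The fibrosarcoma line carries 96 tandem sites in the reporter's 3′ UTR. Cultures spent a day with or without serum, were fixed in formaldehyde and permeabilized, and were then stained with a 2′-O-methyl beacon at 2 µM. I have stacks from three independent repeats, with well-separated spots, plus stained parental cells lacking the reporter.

Does 2 µM matter here? In living cells, that much beacon bound to a 3′-UTR array can raise the target's mRNA and protein, probably by stabilizing the transcript. That requires cells that are still making and degrading RNA. These were fixed before they met the probe, so their transcript numbers were already set.

I'll do the ordinary analysis. I'll set the spot threshold using the parental cells, count spots per cell in three dimensions with identical settings, and compare starved with fed cultures, treating each independent repeat as one replicate.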